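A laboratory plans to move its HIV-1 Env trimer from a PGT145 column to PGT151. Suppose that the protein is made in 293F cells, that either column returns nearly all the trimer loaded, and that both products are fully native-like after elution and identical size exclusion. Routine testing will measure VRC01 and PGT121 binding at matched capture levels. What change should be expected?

Unfolding during elution is the obvious concern, but both products keep their native shape.

The switch replaces one rule for keeping material with another, and such rules can reshape a mixed population. Retaining only those DNA positions readable in almost every genome, for instance, preferentially deletes variable ones and understates diversity. With Env, selective apex capture can lower binding at the distant CD4 and V3-glycan sites even in native-looking material, probably by sorting glycan variants.

That requires an appreciable share of trimers to be left behind. Here both columns return nearly everything, so their products contain essentially the same population. Expect little change in VRC01 or PGT121 binding. The laboratory can switch columns and proceed with its routine testing.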